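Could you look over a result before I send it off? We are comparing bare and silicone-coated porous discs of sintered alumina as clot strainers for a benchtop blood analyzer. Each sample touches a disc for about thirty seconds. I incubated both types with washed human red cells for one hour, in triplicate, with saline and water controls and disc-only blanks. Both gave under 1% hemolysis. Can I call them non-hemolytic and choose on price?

The standard one-hour assay has a weakness: ceramics that dissolve or exchange ions can pass it and still cause extensive lysis overnight, so they need a 24-hour reading with its own controls. Your alumina, however, is inert, and an hour already far exceeds your thirty-second contact. Your test fits the job.

Confirm that you calculated 100 × (sample − saline)/(water − saline) from blank-corrected absorbances. Then report both discs as non-hemolytic at one hour, since they fall below the conventional 2% limit, and buy the cheaper one.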